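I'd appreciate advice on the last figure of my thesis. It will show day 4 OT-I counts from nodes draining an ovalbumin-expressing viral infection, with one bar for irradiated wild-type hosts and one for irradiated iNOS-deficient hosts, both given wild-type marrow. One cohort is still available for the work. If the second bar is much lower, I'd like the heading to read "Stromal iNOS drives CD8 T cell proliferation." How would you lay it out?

Expect that bar to be low, but two bars cannot support your heading. Those hosts fail to trap lymphocytes in their draining nodes, and a node count reflects arrivals as well as divisions. Intact iNOS knockouts go the opposite way, with roughly twice as many specific cells as wild types on day 4.

Keep part of each chimera group uninfected, harvest identical node sets throughout, and make three panels.

Panel A should show total node cells with and without infection, with the infected-to-uninfected fold change for each host type. Put it first, because a clearly smaller rise in deficient hosts changes how everything else is read. Panel B should show your OT-I counts, with the axis labelled as cells recovered. Panel C should show day 4 OT-I counts in unirradiated mice of both genotypes, so that examiners can compare directions.

Explain in the legend that these controls reveal failed swelling without separating poor recruitment from weak priming. If the expected pattern appears, describe the stromal role as unresolved and use the heading "iNOS-deficient hosts show impaired node swelling and reduced OT-I numbers after marrow transplantation."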